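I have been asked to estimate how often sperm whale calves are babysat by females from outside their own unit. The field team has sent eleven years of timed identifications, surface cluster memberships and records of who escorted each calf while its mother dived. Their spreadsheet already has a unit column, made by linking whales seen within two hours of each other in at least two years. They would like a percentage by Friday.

My answer depends entirely on who counts as an outsider. That column comes from a rule that can add links but never remove them. If two units gradually joined, their early babysitting exchanges would all be scored as care within one unit. They could share so many links that deleting any one would reveal nothing.

So I will inspect each well-sampled year first. For pairs within a listed unit, I need 2x/(a+b): twice their days in the same cluster, over the sum of their individual days identified. I will run eigenvector-based modularity on these networks, flag values above about 0.3, and count the days the subsets spent together and apart.

Subsets that move steadily from separate lives to almost constant company get their original identities back, plus a merger date. Those that come and go remain labelled modules of one unit. Thin years tell me little either way.

Only then will I score escorts, reporting merger partners separately. With little precedent and no tested threshold, I should give the percentage under both pooled and split memberships.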